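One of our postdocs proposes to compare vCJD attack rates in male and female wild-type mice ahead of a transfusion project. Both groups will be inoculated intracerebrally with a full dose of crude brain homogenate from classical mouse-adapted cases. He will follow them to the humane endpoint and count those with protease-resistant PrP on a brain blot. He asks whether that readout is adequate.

The readout is adequate. Blots become a poor count when mice or macaques are given vCJD blood products intravenously. In that setting more than half of the sick animals lack a band, and cord staining, clinical assessment and blinded histology are needed to find them. Blot-negative disease also sometimes follows soluble brain fractions and, reportedly, the first passage of cattle BSE into mice.

His inoculum is crude brain from classical cases already adapted to mice. That material produces blot-positive disease, so a brain blot will count his cases correctly, and sectioning every spinal cord is unnecessary for this comparison.

He should run known positive and uninfected brain on each gel, code the samples, and list unrelated early deaths separately. The attack rate for each sex is then the number positive divided by the number evaluable.

The later transfusion project will need the broader scoring, and good results here cannot validate blots for it. For the present experiment, he should proceed as proposed.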